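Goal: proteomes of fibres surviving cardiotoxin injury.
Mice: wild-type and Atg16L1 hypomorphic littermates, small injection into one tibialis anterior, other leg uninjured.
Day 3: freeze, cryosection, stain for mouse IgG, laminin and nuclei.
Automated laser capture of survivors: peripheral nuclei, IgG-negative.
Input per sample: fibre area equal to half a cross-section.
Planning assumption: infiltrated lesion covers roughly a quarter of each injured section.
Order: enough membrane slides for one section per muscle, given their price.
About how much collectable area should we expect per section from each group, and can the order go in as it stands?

Subtracting a quarter for the lesion leaves 75% of a section, apparently comfortable against the 50% required. But that is the area without infiltration, whereas the instrument will collect only fibres without IgG. Cardiotoxin can permeabilise fibres beyond the zone that becomes necrotic and infiltrated. These can take up IgG while retaining their outline and peripheral nuclei, and they will be rejected. Losing just a third of the remaining area, including connective tissue and cutting margins, uses up all your slack.

The loss may also differ by genotype. ATG16L1 contributes to plasma membrane repair as well as autophagy, so hypomorphic fibres may reseal less effectively and admit more IgG, even with an infiltrated lesion of the same size. A small injection limits the damage but does not guarantee that leakage stays within the infiltrate. For illustration, if 40% of the remaining area were positive, only 45% of the section would qualify before cutting losses. The uninjured legs have had no toxin, so most of their fibre area should qualify in either genotype, and one section should suffice.

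For injured muscles, 75% is therefore a ceiling under your assumption. Wild types will probably come closer to it, while hypomorphs risk falling below 50%. The facts given cannot supply a firmer figure, and a shortfall concentrated in one genotype would compromise the comparison you care about.

Hold the order until you have stained day 3 sections from the first few injured muscles of each genotype on ordinary glass, keeping the blocks frozen, and measured the area your capture rule accepts. If every muscle clears half a section with room for cutting losses, order as planned. Otherwise, order enough slides to pool serial sections to the same captured area in every sample, budgeting from the lowest yield in each group.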